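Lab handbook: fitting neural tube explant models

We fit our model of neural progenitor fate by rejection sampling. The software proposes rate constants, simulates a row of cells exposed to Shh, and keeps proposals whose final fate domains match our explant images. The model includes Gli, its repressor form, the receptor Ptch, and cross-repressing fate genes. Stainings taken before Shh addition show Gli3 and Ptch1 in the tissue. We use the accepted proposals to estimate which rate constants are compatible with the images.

The telling detail is that Gli3 and Ptch1 precede the treatment. Starting them at zero briefly removes repression, which can commit simulated cells to the wrong fate and make us reject good constants.

1. List everything expressed before treatment, because only those species qualify for preloading.
2. For every proposal, set that subnetwork's derivatives to zero without Shh and solve. This matters most, because each proposal implies its own resting levels.
3. Use a root finder with several guesses. Multiple roots may exist, and oscillations can make integration endpoints misleading.
4. Put the solution in the cells that express those species, then apply Shh. Leave absent targets at zero, since their induction is what we are testing.
5. Compare steady regulator levels with their half-maximal constants. Rejected proposals that could hold the domains suggest a starting problem.
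6. Run the same proposals from zeros too, and report both acceptance rates. Severalfold losses are possible, but that estimate comes from one fly model. Resting levels are also approximate, and a closer start makes matching easier.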